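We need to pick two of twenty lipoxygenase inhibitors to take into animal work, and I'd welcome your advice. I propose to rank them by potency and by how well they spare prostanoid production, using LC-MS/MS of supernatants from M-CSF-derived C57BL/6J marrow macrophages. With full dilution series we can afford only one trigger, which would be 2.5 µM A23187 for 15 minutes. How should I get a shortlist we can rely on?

Your shortlist depends on having plenty of uninhibited signal from both pathways. Your proposed trigger yields substantially less product overall in these cells than 3 hours with 1% sterile-filtered Staphylococcus aureus-conditioned medium, so make that your default.

Results are not uniform across labs, and you should confirm the order before dosing any compounds. Share cells from at least three sex-matched mice between the two triggers, sampling each at 15 minutes and 3 hours. If the gap is only a matter of accumulation time, a longer ionophore exposure could close it. Run matched vehicles, including 1% uninoculated broth, along with cell-free blanks and a viability test. Ionophore earns the job when its best yield of your targets above blank is no lower than the medium's and the cells stay viable.

For the screen, keep one batch of whichever stimulus you select. Calculate percent inhibition as 100 × [1 − (treated − blank)/(uninhibited − blank)], and fit each dilution series. Unless your check favours ionophore, use conditioned medium, and advance the two most potent compounds that spare both prostanoids and viability.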